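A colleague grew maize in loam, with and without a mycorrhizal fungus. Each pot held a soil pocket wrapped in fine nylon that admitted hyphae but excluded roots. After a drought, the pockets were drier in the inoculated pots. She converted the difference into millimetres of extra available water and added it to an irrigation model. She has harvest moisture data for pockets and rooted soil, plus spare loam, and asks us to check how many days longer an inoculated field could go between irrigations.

The interval cannot be calculated yet, because the extra water may not exist in a field. Drying loam can lose hydraulic contact with mesh, however well it was packed. The mesh then acts like a partial air gap, stranding water in control pockets. Hyphae may merely restore flow that an undivided field would allow anyway.

She needs baselines for her loam with and without the nylon.

1. Pack replicate fungus-free cores, 5 cm tall, at the pots' bulk density. Lay nylon horizontally at mid-height in half of them.
2. Saturate them, insert tensiometers 1.25 cm above and below the middle, and let the tops evaporate. Log potentials and weigh twice daily.
3. Calculate conductivity as K = q/(Δh/Δz − 1), where q is half the evaporated volume per area and time, Δh is lower minus upper matric head in centimetres, and Δz is 2.5 cm. At the pots' moisture levels, a larger Δh with nylon at similar flux reveals a barrier. Flag extrapolation beyond the sensors' range.
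4. Convert each pot's rooted-soil water content to potential with a retention curve, since inoculated pots may be drier throughout. Treat that as the upper reading, look up the lower readings with and without nylon, and convert both back to water contents.
5. Compare the pockets with both predictions, allowing for replicate uncertainty, distance and drying rate. Controls should match the nylon prediction.

If inoculated pockets match the prediction without nylon, these data justify no extra days. Only further drying suggests additional water worth modelling. If nylon has no effect across the drying range, her subtraction needs no barrier correction.

Mesh can also conceal benefits from changed soil structure. Before finalizing the model, she should measure retention and conductivity in intact cores from both treatments, with nylon removed, comparing at equal water content and equal potential. Evidence for the barrier is limited and bridging is inferred, so her own calibration should decide.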